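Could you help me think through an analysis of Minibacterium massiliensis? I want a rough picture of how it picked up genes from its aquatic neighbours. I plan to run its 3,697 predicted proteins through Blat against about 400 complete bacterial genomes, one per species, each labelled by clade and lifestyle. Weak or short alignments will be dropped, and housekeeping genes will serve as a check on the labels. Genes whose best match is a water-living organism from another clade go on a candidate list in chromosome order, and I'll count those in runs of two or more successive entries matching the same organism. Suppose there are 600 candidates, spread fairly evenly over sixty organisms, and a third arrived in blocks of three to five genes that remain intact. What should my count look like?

A block transferred intact leaves neighbouring genes with a shared history, so they should generally match the same organism and sit together on your list. Genes acquired separately form a run only when adjacent entries happen to share a best match.

With only sixty organisms to choose from, could those coincidences supply much of your count? Given an even spread, each entry has about a 1 in 60 chance of matching a particular neighbour. It has two neighbours, so its chance of falling into a run is roughly 3%. Among the 400 independently acquired genes, that adds about 13. Chance would rival the real signal only if a few organisms dominated the matches, and yours are evenly spread.

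The other 200 genes arrived in about 50 blocks averaging four genes each. You should therefore count roughly 210 to 215 genes, or about 35% of the candidates, in 55 or so runs. A list with no blocks would give only about 20, mostly in pairs, so the block transfers will stand out clearly.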